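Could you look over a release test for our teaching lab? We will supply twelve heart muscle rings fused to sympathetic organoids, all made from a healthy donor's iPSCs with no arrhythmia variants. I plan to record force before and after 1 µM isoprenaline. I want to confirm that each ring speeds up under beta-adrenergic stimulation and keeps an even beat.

Isoprenaline suits this job. It gives false reassurance when muscle and organoid carry certain KCNH2 loss-of-function variants, because those tissues stay regular with isoprenaline yet become irregular with nicotine under atropine. Your muscle and neurons are both non-mutant. Such tissue stays regular under either challenge, so adding nicotine would not change your reading of its rhythm.

Set the bath calcium to the concentration that gives half-maximal force and take a baseline from each ring. Add your 1 µM isoprenaline and keep recording. Calculate beats per minute as 60 divided by the mean interbeat interval in seconds, and compare both rate and interval standard deviation with that ring's baseline. Look through the trace for extra beats as well, because acceleration itself alters the spread of intervals.

Describe the result on the release sheet as the muscle's beta-adrenergic response, since that is what you are testing. Run the test as planned, and release the rings that speed up and remain regular.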